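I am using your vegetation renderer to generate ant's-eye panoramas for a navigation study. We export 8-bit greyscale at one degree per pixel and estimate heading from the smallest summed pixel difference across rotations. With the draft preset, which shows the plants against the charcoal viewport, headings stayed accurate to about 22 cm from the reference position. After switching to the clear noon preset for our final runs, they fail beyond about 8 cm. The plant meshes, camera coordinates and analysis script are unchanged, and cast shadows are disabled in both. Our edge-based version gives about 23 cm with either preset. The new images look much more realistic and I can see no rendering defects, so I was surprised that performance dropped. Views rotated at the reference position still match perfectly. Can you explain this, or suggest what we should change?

The likeliest cause is the bright sky. Its contrast with plants probably dominates the sum, so the match aligns nearby silhouettes, which shift most with displacement. Charcoal kept that contrast low, and edge detection already turns uniform sky into zeros. Rotations at the reference match regardless, because the pixels are identical.

Using a renderer mask, set sky pixels to zero in both reference and test views, keeping all other intensities. Check that this lowers the contrast between sky and plants and restores your range.

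If not, rerender one transect, trying fixed exposure and then unlit, matte plants. Shading and highlights persist even with cast shadows off. Also check that the sky and sun stay fixed in world coordinates when the camera turns.

For final runs, use sky-zeroed pixels or your edge version, and report raw greyscale alongside. Only claim that edges are better if they beat the sky-zeroed pixels.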